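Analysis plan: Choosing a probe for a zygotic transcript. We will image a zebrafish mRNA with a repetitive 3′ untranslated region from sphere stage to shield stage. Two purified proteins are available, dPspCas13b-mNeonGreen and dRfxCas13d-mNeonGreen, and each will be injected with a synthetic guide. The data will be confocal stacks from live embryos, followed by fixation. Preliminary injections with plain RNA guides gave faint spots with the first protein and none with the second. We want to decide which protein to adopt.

Neither protein will be rejected on plain guides, because some orthologs label only once the guide is modified. The deciding comparison will use guides modified solely at the free spacer end.

For PspCas13b, we will order 5′-Cy3-spacer-repeat-3′-OH. For RfxCas13d, whose orientation is reversed, we will order 5′-repeat-spacer-3′ with 2′-O-methyl phosphorothioate on the last three spacer nucleotides. Both repeats will remain native. Applying one 3′ dye design to both would bias the choice, since Cy3 on the PspCas13b repeat can eliminate labeling. That risk is thinly documented, so each design will run beside its unmodified counterpart and a non-targeting guide.

One-cell embryos will receive about 1 nL of preassembled complex, starting at 5.6 µM protein and 8.4 µM guide. We will titrate each protein separately, as extra dPspCas13b tends to add background while extra dRfxCas13d can help.

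The endpoint is signal-to-noise of nuclear mNeonGreen puncta, summarized per embryo and excluding nucleolar aggregates. Cy3 brightness will not count as success. We will adopt the protein with the best contrast whose spots coincide with single-molecule FISH.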